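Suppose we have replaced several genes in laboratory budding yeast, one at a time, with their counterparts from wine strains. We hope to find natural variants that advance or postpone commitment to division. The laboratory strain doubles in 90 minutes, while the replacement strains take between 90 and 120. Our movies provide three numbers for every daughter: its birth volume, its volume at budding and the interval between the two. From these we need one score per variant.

A daughter growing exponentially at specific rate μ for a G1 of length T reaches V_exit = V_birth × exp(μT). Hence ln(V_exit/V_birth) = μT, where μ = ln 2 / doubling time.

If cells waited for a target volume, T would rise as μ fell, and gain would isolate regulation. Empirically, however, T at a given birth size barely changes over doubling times of 86–124 minutes. Log gain thus scales with μ.

At 120 minutes, a normally regulated variant shows 90/120, or 75%, of the reference gain, and seems to have lost an inhibitor. If it also prolongs G1 by a third, the ratio becomes 3/4 × 4/3 = 1, and the delay vanishes.

We therefore compare T directly, holding birth size fixed because small newborns wait longer. Divide the overlap of the strains' central 80% birth-size ranges into ten equal-width bins and calculate:

Score = Σ(median T_variant − median T_reference)/10.

Positive minutes mean postponement. Include only daughters born at least 100 minutes before recording ends, so that long waits are retained.

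The algebra cannot prove that T is independent of μ. Check that reference cells keep their size-matched timing on carbon sources spanning these rates.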